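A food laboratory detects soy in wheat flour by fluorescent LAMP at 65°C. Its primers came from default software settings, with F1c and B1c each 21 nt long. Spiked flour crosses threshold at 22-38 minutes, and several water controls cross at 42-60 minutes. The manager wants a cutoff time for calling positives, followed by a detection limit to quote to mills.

First shorten F1c and B1c together from their 5′ ends, screening lengths of about 12-17 nt, and set the cutoff afterward.

**1. Why not simply cut off at 40 minutes?**

Trace soy could appear as late as the blanks, so background would dictate the detection limit. Shorter stems often give a faster or cleaner assay. They probably still close at 65°C because each folds back within one strand.

**2. What should the laboratory compare?**

It should order four FIP/BIP pairs with stems near 17, 15-16, 14 and 12 nt, aiming for stem-only Tm values of about 57, 52, 47 and 40°C. Everything else stays fixed. Each pair gets replicate positives and blanks for 90 minutes and is graded by its worst blank. The fastest pair in the cleanest grade wins. If none is clean, another target site is needed.

**3. When can the manager have her numbers?**

She can have them once the winner has been run with about 20 negatives and a soy dilution series in flour. Whether trimming changes the detection limit is unsettled, so it must be measured afresh.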